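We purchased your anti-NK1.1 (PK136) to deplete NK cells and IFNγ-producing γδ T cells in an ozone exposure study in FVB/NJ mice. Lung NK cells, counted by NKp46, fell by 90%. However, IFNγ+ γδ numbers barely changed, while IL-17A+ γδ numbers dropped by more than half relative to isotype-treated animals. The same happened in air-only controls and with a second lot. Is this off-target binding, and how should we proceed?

This is most likely on-target depletion. NK1.1 favours IFNγ-biased CD27+ γδ cells in C57BL/6 mice, but in FVB lung it is higher on IL-17-biased CD27-negative cells, especially Vγ6+ cells. PK136 has therefore probably removed IL-17A producers and largely spared IFNγ producers. Less likely, your IL-17A producers may depend on NK cells.

1. To confirm in your colony, stain untreated FVB/NJ lung with PK136, CD3, TCRγδ, CD27 and intracellular cytokines, using Fc block, an isotype control and a C57BL/6 comparator. Injected antibody masks staining in treated mice.
2. If IL-17A producers stain, direct depletion is likely. If not, test NK dependence with anti-asialo-GM1, checking first whether it binds your γδ cells.
3. For the study, stop using PK136 to target IFNγ-producing γδ cells. Consider IFNγ neutralisation (XMG1.2), although it blocks all sources. To track or enrich the subset, gate CD27+ γδ cells regardless of NK1.1 and confirm by IFNγ staining.

Meanwhile, avoid attributing ozone effects solely to NK loss, since IL-17A also drives airway neutrophilia.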